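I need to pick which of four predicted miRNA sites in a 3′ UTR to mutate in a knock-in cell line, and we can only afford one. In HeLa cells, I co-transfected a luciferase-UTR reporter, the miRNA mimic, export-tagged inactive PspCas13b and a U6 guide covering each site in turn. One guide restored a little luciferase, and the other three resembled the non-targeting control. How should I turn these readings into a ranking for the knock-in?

Hold off on ranking, because the three negatives may be sites you never covered. U6 guides remain largely in the nucleus, even with export-tagged Cas13b, while miRNA repression happens in the cytoplasm. Repeat the screen with guides that are capped and exported.

1. Assemble, in order, about 400 bp of human U1 promoter, adenosine as the first transcribed base, your 30-nucleotide spacer, the direct repeat, the roughly ten-nucleotide native U1 downstream region and the U1 3′ box.
2. Include none of the snRNA body. Omit stem-loop 4 and the Sm site, which would send the guide back into the nucleus. The 3′ box replaces your terminator.
3. Confirm that each spacer supports knockdown with active PspCas13b.
4. Return to your inactive protein and test identical spacers under U1 and U6, dividing each signal by its own promoter's non-targeting control.
5. Rank the sites by recovery with U1 guides.

Evidence for this shielding comes mostly from transfected reporters, and protection from endogenous miRNAs is untested. Mutate your leading site in the reporter before committing to the cell line.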